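To learn how osmolarity affects the beating of isolated lymphatic vessels, physiologists replace some glucose with a sugar alcohol and vary its amount. Sorbitol looks like harmless filler, yet it slows contractions even at constant osmolarity, possibly by being metabolised. My general note is that anything supplied in bulk can turn a minor reactivity into a major effect.

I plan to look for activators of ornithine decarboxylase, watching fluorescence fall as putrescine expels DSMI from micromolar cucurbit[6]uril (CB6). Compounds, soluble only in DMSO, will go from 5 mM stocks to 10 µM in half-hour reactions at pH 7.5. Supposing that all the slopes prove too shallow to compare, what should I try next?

I too have a passenger that outnumbers the working parts, so its slightest affinity could count. My sorbitol is 0.2% DMSO, or 28 mM. It would depress the control along with everything else, and I might blame weak enzyme. Unlike sorbitol, though, it has a known action on the detector, so I can deal with it after the reaction.

DMSO takes the dye's place in CB6, and about 0.056% halves the signal. I would keep only a fifth, and the routine 0.5% leaves a tenth, however well the vehicle is matched. Rather than blame the enzyme, I'll run reactions without reporter and dilute timed samples at least 40-fold into the reporter, reaching 0.005%. Putrescine standards with matching ornithine and solvent should show whether the diluted product is still measurable.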